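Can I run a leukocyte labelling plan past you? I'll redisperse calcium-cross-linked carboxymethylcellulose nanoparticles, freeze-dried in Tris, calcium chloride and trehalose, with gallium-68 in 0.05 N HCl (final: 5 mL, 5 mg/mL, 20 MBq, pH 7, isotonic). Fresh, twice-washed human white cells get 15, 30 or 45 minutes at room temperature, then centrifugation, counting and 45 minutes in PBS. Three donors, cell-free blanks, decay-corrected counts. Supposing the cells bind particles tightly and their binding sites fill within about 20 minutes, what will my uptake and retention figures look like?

With tight binding to a limited number of sites, cell-associated activity should climb until those sites fill and then stop. Could the labelling mixture injure the cells enough to make them leak? The acid is already neutralised, since they meet an isotonic suspension at pH 7, and carboxymethylcellulose and trehalose are well tolerated. As for radiation, 20 MBq in 5 mL delivers roughly 1 Gy over 45 minutes, somewhat more to labelled cells. That is far below what disrupts membranes within your 90-minute experiment, so I wouldn't expect damage to shape the curves.

Your blanks account for particles that pellet by themselves, and decay correction removes the apparent loss from gallium-68's 68-minute half-life. The plateau's height will depend on cell number and binding capacity, so I can't put a percentage on it.

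Expect uptake to be substantial but a little short of maximum at 15 minutes, then essentially equal at 30 and 45, with some variation between donors. Retention after PBS should be high and similar for all three, making 30 minutes sufficient for labelling.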